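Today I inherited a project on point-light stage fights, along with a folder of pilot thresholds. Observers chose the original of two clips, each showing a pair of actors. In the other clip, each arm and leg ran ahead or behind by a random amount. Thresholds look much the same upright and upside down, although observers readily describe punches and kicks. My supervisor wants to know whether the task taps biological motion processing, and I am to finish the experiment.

Flat thresholds like these arise naturally when scrambling moves limbs as units. Each limb keeps its own coordination, so both clips probably look like people, and turning them over degrades them equally. The folder therefore cannot tell me that biological motion processing is absent.

I need foils whose limbs are broken internally. For every figure I will drop the head and keep three random limbs. Given a duration S of about 1.5 seconds and a strength k, I will pick three offsets within ±kS/2. Each limb of the foil gets all three, one per joint, in a newly randomized order. Reusing them keeps the mean offset identical across limbs.

Then I will rerun separate upright and inverted staircases, with short-lived dots and both clips flipped together, and fit thresholds at 75 percent correct. Inversion should roughly double them.

The old scheme becomes my control, rebuilt with the same three offsets and duration. Its inverted threshold should resemble the new inverted one. If it does not, I will look for low-level cues or unequal scrambling.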